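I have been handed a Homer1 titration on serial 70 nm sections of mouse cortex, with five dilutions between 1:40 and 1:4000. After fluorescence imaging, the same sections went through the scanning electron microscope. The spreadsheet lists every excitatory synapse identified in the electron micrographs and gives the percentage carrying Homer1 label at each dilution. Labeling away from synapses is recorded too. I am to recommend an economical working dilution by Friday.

Can I trust a percentage to reveal overdilution? I could not if it were the share of Homer1 puncta lying at synapses, obtained from normalized, size-filtered images. There the numerator and denominator can shrink together, and a stain that misses most synapses still scores well.

My denominator, though, comes from electron microscopy. A synapse stays on the list whether or not the antibody finds it. Every synapse lost to dilution therefore lowers the percentage, which already measures the coverage I care about. Converting it to a count per volume would add little to this decision.

So I will read this as an ordinary titration. I will plot labeled synapses divided by all listed synapses against dilution and look for the upper plateau. Then I will take the most dilute condition still on it, provided labeling away from synapses is acceptably low. If there is no plateau, I will favor the best coverage with tolerable background. If two neighboring conditions are hard to separate, I will ask for a repeat of those two.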